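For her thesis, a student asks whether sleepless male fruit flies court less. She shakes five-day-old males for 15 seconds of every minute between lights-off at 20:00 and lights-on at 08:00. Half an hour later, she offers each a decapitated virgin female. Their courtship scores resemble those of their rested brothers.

**1. Has she shown that courtship is unaffected by sleep loss?**

No. Twelve hours ending at dawn usually spares courtship.

**2. Which hours should she pilot next?**

She should try 20:00 to noon, since 16 hours should impair courtship severely. Midnight to noon should also reduce it.

**3. How can she distinguish sleep loss from physical stress?**

She should shake additional males from 04:00 to noon at 30 seconds per minute, matching the 16-hour group's total shaking and finish. Much better courtship in these males implicates prolonged sleep loss.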